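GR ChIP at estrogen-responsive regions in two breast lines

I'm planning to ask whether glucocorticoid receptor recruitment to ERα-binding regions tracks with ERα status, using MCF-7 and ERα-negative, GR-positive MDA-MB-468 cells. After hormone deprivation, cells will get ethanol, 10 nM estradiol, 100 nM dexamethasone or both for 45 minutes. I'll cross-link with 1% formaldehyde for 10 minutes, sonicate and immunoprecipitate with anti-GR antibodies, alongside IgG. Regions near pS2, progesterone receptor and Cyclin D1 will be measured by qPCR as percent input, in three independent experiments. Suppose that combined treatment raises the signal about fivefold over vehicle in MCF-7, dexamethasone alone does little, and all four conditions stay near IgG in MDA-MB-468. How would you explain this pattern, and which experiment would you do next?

Dexamethasone alone should move GR into the nucleus within 45 minutes, so its weak effect in MCF-7 suggests that activated GR cannot occupy these regions efficiently by itself. Estradiol supplies something extra, most plausibly bound ERα, which could tether GR within a protein complex or open the chromatin for it. Formaldehyde captures both direct and indirect contacts, so ChIP will not distinguish these mechanisms. Your estradiol-only arm will show whether GR also needs its own ligand.

The MDA-MB-468 result fits this explanation, but it is weaker evidence than the comparison within MCF-7. The lines differ in much besides ERα, and these luminal enhancers may simply be closed in basal-like cells. A flat signal could also mean poor GR recovery, which you can check by amplifying a known GR site, such as the FKBP5 enhancer, from the same samples.

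The most likely explanation is that estradiol-activated ERα recruits GR to these regions or assists its loading, and the direct test is to remove ERα within one cell background. I would next deplete ERα in MCF-7 with two independent siRNAs, confirm by blot that ERα falls while GR is preserved, and repeat the four treatments. If recruitment depends on ERα, the fivefold signal at pS2, progesterone receptor and Cyclin D1 should fall towards vehicle levels, while dexamethasone-induced binding at FKBP5 remains.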